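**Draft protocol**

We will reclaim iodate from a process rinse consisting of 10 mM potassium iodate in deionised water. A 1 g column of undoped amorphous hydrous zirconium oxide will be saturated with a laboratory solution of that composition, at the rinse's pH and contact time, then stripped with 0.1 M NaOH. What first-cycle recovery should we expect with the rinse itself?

**Comments**

Reduction to iodide by antimony is no concern, since this oxide is undoped.

Predicting service from a concentrated, single-solute test can fail because loading conditions affect how firmly things bind. On this oxide, the alkali-resistant iodate is no fixed share or quantity: it largely disappears with more dilute feed containing sulfate, which probably competes for the sites responsible. Such tests therefore tend to understate recovery from those waters.

That error requires a difference between test and service, and your solutions match. Expect uptake near 1 mmol/g and recovery of about 80% from both. Proceed as drafted:

1. Load until the effluent settles at 10 mM, and calculate uptake from the collected fractions.
2. Rinse briefly, then strip with 0.1 M NaOH until release is negligible.
3. Divide iodate released by iodate bound, and use that as your forecast.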